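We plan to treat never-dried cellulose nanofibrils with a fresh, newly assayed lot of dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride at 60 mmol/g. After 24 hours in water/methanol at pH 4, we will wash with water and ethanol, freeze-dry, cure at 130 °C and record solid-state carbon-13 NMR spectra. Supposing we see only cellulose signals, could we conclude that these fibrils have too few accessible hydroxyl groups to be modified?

Most people would first suspect spoiled silane, but your fresh assay takes care of that.

The difficulty is that you purify the product before completing the reaction meant to hold it together. In that arrangement, an empty surface has two explanations: it could not accept the reagent, or the reagent was removed before it had the chance to bind. A measurement at the end looks the same either way.

Your two washes do the removing, and the 130 °C cure comes too late. At pH 4, expect only traces of this silane after water and nothing detectable after ethanol, even at your dose. The explanation is probably slow condensation in the bath. A cellulose-only spectrum is thus likely even with perfectly usable fibrils, and you would be wrong to discard them on that evidence.

Change the reaction to pH 8, where the silane does resist washing. Adjust the aqueous silane with dilute sodium hydroxide, stir for two hours, and add the fibrils in methanol to reach roughly 2:1 water/methanol. Recheck the pH, then keep your dose, your 24 hours at room temperature and your workup. Look for alkyl signals at 12–33 ppm and a positive zeta potential, using untreated fibrils for comparison. Check by electron microscopy for the particles of about 10 µm that also form. Report success as retained silane, since these measurements cannot tell grafting at hydroxyl groups from deposited polysiloxane.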